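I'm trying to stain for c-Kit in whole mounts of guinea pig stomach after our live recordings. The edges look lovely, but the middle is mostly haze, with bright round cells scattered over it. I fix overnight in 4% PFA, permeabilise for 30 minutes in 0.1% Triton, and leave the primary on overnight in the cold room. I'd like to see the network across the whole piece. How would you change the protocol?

Your antibody probably isn't penetrating, and overnight PFA can mask c-Kit. The round cells are probably mast cells, which also express it.

1. Pin the tissue flat and peel away the mucosa and submucosa, removing many mast cells too.
2. Fix in ice-cold acetone for 10 to 15 minutes, especially for ACK2. To preserve fluorescent proteins, use 4% PFA for 15 to 30 minutes instead.
3. Wash, then block for two hours in 5% serum with 0.5% Triton.
4. Rock free-floating in primary with 0.3% Triton for 48 to 72 hours at 4 °C.
5. Apply secondary overnight, washing for several hours before and after, then image confocally.

If the middle stays hazy, peel off some circular muscle. Try ANO1 on an unrecorded piece too, since it spares mast cells.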